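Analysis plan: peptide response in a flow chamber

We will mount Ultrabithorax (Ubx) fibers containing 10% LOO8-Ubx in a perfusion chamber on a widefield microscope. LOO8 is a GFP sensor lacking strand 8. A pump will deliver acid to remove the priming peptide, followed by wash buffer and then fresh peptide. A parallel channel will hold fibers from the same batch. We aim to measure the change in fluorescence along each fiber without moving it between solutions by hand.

The acid and wash reservoirs will both contain 1.25 M NaCl. These fibers respond after treatment at 1.0–1.25 M, whereas ordinary 0.3–0.5 M buffers leave no significant recovery and 1.5 M makes background indistinguishable from signal. We will perfuse 0.1 M glycine-HCl at pH 2.0 for 10 minutes, then three 10-minute phosphate washes at pH 8.0. One channel will receive 120 µM peptide in phosphate with 0.5 M NaCl overnight at 25°C, and the other will receive that buffer alone. Only fluorescence exceeding the no-peptide channel will count as a response.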